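Pore mutants of ORAI channels are meant to stop calcium entering cells. They can flatten the standard entry assay, yet calcium oscillations persist that deletion of all three channel types would end. An influx too small to detect probably sustains them, making the oscillations seem independent of the channels.

Large T antigen is similarly trusted to disable p53, a regulator of the DNA damage response. Under severe, sustained damage, mouse fibroblasts carrying it still induce p53 targets, probably because some of the restrained protein becomes active. Both mistakes come from equating inhibition with removal.

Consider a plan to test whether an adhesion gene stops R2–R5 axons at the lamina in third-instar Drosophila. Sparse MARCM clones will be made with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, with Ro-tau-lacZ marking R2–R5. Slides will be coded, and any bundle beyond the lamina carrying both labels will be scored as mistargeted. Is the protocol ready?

Outside clones, the activator is present and merely inhibited. Wherever that arrangement is trusted, surviving output is liable to be given another explanation. Gal80 occupies the position of the pore mutant or large T, and Gal4 that of the channel or p53. Green axons from outside a clone would be called mutant, inflating mistargeting and perhaps giving the gene a role that it lacks.

The comparison cannot identify those axons or explain their labelling. It is simply an observation, of unknown cause, that Bolwig's nerve expresses GFP despite Tub-Gal80. This larval optic nerve runs through the stalk and past the lamina even in clone-free animals. It also carries Ro-tau-lacZ, so the proposed rule would find one false defect per hemisphere.

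Before starting, learn its course in unshocked larvae of the full genotype. Image the entire disc, stalk and lobe, exclude the nerve first, and accept only axons traceable to green disc cell bodies. Score wild-type clones identically, because a few normal R2–R5 axons near the nerve also pass the lamina.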